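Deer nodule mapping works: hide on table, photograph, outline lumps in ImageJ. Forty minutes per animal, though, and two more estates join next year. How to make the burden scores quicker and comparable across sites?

I'd drop the outlining and use nodule count per body region as the burden score. Tracing probably takes most of the forty minutes, and area is hard to compare anyway because it varies with fat, hide stretch and who draws the line.

1. Test the shortcut on existing data. Compare counts with outlined area for about 30 hides, from light to heavy infections. A rank correlation around 0.9 means little is lost. If it is much lower, add size classes, such as under 10, 10 to 20 and over 20 mm.

2. Fix the search. Lay each hide flesh side up and palpate the neck and shoulders, back, flanks, and rump and thighs in the same order. Set a minimum size, say 5 mm, and count clustered nodules separately only when they have distinct centres.

3. Mark and tally at the table. Put a bright counter on each nodule, then take one overhead photograph with a ruler and animal ID. This preserves the map, and an ImageJ macro using colour thresholding and Analyze Particles can extract positions in batches. I'd aim for ten to fifteen minutes per hide.

4. Standardise what gets examined. In red deer, Onchocerca jakutensis nodules come away with the hide, while O. flexuosa tends to stay in the back fascia. For total burden, add a separate tally of each carcass's back and thighs before trimming. Otherwise, report a hide score, which mainly reflects O. jakutensis, and still check at least ten carcasses per estate, since skinning technique can create a false estate difference. Record absent or damaged regions as missing, never zero.

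5. Calibrate the observers. Have everyone independently score the same ten hides before the season, aiming for agreement within about 10 to 15%, then double score one in ten. Cut open doubtful lumps to exclude warbles and abscesses.

6. Compare like with like. Record age class, sex, date and observer, and report prevalence and mean count including zeros. Use a negative binomial model to adjust for these, and rotate observers so their effect can be separated from the estate's.

If area is essential, I'd trace a random tenth of the hides at each estate, photographed before the counters go on.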